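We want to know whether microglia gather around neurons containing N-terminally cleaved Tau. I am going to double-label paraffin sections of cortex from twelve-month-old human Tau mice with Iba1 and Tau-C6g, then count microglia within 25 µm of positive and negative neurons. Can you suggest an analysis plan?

Tau-C6g stains paraffin brain sections whether or not a mouse expresses human Tau, although reports indicate that mouse Tau lacks the epitope. Your analysis depends on sorting neurons correctly, and even convincing clustering could be around cells with no D13 fragment.

Begin with a single batch containing wild-type cortex, transgenic cortex and a positive control under your double-label protocol. Omit Tau-C6g from adjacent sections and eliminate any background in its channel. Then inspect the wild-type cortex that received the antibody. If it stains, stop classifying neurons this way. If it is clean, confirm that absorbing the antibody with Caspase-6-digested recombinant Tau eliminates transgenic staining, whereas absorbing it with undigested Tau does not.

Do not let a negative blot decide the matter. Blotting picks up digested recombinant Tau, but may or may not reveal the cut in brain.

If the controls pass, compare microglial counts around positive and negative neurons within each layer, treating mice as replicates. If they fail, shelve the proximity analysis until you have another way to identify cleavage.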